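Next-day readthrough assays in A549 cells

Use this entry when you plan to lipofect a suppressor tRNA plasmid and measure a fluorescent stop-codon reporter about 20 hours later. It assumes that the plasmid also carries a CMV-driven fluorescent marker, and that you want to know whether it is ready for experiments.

Most people first check marker counts and responder brightness. Here both look normal, although the marker cassette sharply reduces how many cells show readthrough.

1. Transfect the same plasmid without that cassette alongside, to provide a baseline.
2. Match copies and balance total DNA with promoterless filler, so dose cannot explain differences.
3. Compare readthrough-positive percentages among all live cells, because that exposes the loss.
4. If yours is lower, first try a separate marker plasmid. Remeasure, since rescue is unproven.
5. Adopt a setup that gives enough responders.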